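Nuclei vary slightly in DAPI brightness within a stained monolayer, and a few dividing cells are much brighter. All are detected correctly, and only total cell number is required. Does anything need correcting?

No, nothing needs correcting. DAPI brightness varies with DNA content through the cell cycle and with nuclear thickness, and dividing cells look much brighter because their chromosomes are condensed. Since every nucleus is detected correctly, intensity doesn't affect your total.

Keep the same settings and carry on counting. Just be consistent about whether a cell with two separating chromosome sets counts as one or two, though with so few dividing it will barely matter.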